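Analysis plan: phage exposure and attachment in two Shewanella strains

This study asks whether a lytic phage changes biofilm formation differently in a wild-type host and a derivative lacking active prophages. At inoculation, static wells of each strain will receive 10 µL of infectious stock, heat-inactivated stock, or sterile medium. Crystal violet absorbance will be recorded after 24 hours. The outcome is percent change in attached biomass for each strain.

A quick normalization to inactivated stock could understate stimulation or show false inhibition, because that stock can raise biofilm in either host. Each strain's medium wells will therefore supply its denominator. Within every independent experiment, we will apply 100 × (treated − medium) / medium to blank-corrected means, reporting infectious and inactivated stocks as separate treatments. Strains will be compared on these values. Because reports from other laboratories are inconsistent, we will also tabulate inactivated/medium for each strain to establish whether it departs from one here.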